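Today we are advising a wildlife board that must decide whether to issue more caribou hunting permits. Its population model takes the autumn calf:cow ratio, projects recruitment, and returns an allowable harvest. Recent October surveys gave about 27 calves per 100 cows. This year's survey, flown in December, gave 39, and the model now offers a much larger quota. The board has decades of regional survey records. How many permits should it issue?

Most people would enter 39 and call it cautious because December follows more deaths, but that assumes unchanging detection. Counted ratios can increase through autumn, possibly as mothers rejoin visible groups. You could allocate permits against recruits that were never added.

Instead, estimate the daily slope b from the records, allowing for year and herd and separating growth from decline. Subtract b times the days since the usual October date. Run the harvest model across b's confidence interval, with sampling error. If the old quota falls within the results, this survey alone cannot justify more permits.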